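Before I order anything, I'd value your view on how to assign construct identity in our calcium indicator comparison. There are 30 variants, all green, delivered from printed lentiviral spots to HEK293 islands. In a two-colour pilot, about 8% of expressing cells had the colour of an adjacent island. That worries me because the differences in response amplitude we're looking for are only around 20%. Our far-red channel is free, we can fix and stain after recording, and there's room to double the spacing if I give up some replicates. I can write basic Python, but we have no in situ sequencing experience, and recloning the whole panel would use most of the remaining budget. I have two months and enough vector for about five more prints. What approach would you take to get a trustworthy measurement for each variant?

I'd keep position as the identity, double the spacing, and confirm the leading variants in separate wells. I wouldn't reclone or take on in situ sequencing in two months.

If 8% of cells come from the comparison variant, a 20% difference shrinks only to about 18%. The bigger risk is a very different neighbour, since one responding twice as strongly adds about 8% to the mean.

1. Use one print to repeat the two-colour pilot at both spacings, with blanks and your intended recording day. If you rinse before seeding or just after attachment, include unrinsed dishes, since rinsing may sweep vector or loosely attached HEK293 cells onto neighbouring islands. Seed straight onto the dried spots, leave still for 30 minutes at room temperature, then incubate in the same medium. The benefit on your surface is uncertain, but if unrinsed dishes are clean enough at the current spacing, you can keep your replicates. Count double-positive cells, and remember that transfer between same-colour islands is invisible. I'd aim for 2 to 3% misassignment or less.
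2. Use three prints for independent experiments, keeping the last spare. Aim for at least four islands per variant per print, scatter your reference indicator throughout, and reshuffle positions each time so that neighbours change.
3. Record at 48 to 72 hours with a consistent stimulus, finishing with ionomycin in calcium-containing buffer to check each variant's maximum. Medium changes and perfusion are fine by then. A far-red nuclear stain afterwards will help segmentation.
4. Take the median background-subtracted ΔF/F0 for each island, which resists a few stray cells. Compare with the reference within each print, treating prints as your independent replicates. In Python, check whether results shift with neighbour identity or when edge cells are excluded.
5. Retest the best five or so, plus close calls, in separate wells on three different days. Set aside vector now, or transfect the existing plasmids.

If neither change helps, check for pin carryover and cell movement during seeding. If it's still poor, run the whole panel in 96-well plates, where 30 variants in triplicate plus controls just fit. That's also the better first choice if you have automated imaging and don't need the array itself.

Barcodes read by far-red FISH would suit a much larger future panel. Staining won't identify your current variants unless they already carry distinct tags.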